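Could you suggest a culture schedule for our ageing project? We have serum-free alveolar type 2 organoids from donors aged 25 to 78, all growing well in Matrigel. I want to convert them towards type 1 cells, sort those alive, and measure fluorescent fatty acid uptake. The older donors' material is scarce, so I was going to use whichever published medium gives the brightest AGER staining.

Choose by live AGER-positive singlets per dome instead. Recipes combining LATS inhibition with removal of Wnt activators and growth factors stain brightly, but can make adult organoids unhealthy and hard to separate intact. AGER appears without that removal. After ten days of growth, supplement your complete expansion medium with a LATS inhibitor for a week, initially trying 10 µM TRULI. Allow up to thirty minutes in warm TrypLE, pipetting and checking every four. Expect largely transitional cells among remaining type 2 cells. Sorting and uptake readouts need validation, so rehearse with your most plentiful donor.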